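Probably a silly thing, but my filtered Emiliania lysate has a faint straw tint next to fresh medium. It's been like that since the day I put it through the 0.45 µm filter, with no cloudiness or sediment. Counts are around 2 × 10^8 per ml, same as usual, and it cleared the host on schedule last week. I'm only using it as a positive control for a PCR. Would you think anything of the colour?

No, I wouldn't think anything of it. A faint straw tint is normal in an algal lysate, because burst cells release pigment breakdown products and other dissolved organic matter that pass straight through a 0.45 µm filter. Fresh medium has none of that, so the difference shows when you hold them side by side.

The colour has been there from the start, the liquid is clear, your counts are normal and it still clears the host, so everything points to a healthy stock. A PCR control asks even less of it, since it only needs amplifiable DNA, and that trace of pigment is very unlikely to inhibit the reaction.

Go ahead and use it. If you don't already have a routine, this is what I'd do:

- Use 1 µl of a 1 in 10 or 1 in 100 dilution in nuclease-free water per 25 µl reaction. At your count, that is about 20,000 or 2,000 particles, which is plenty, and it dilutes the seawater salts too.
- Skip the DNA extraction. The initial denaturation usually releases enough template, and you can heat the dilution at 95 °C for five to ten minutes first if the band is weak.
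- Freeze some small, single-use aliquots at −20 °C so that you have the same control from run to run. Keep the main stock at 4 °C in the dark for infections.
- Add the positive control last, after closing your sample and negative tubes, because a stock this concentrated carries over easily.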